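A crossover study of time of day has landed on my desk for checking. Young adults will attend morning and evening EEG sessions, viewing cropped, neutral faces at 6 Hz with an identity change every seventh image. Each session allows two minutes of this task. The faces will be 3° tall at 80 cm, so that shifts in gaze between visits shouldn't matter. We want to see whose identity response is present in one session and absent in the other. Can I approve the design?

Not at that size. Using people as their own controls doesn't rescue a response that is hard to detect on both visits. At 3°, the identity response often goes undetected in two minutes, and most young adults pass at some fixation positions while failing at others. Someone near threshold could pass in the morning and fail in the evening through noise alone. The base response would almost always be significant both times, falsely reassuring us.

Whether small faces hide detail or merely give a weaker scalp signal is unsettled, but enlarging them helps in both cases. These are my revisions.

1. I'll set the height to 8.5°, within the useful range of about 6.7–12°. Height on screen is 2 × distance × tan(angle/2), so the face itself should measure 11.9 cm.
2. I'll put the cross just below the nasion on both visits. That detects most people's responses, without being a proven optimum.
3. I'll pool occipitotemporal electrodes and sum spectral segments centered on harmonics one to nine of 6/7 Hz, dropping the seventh, which is 6 Hz.
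4. For each person and session, I'll subtract the neighboring bins' mean from the central bin and divide by their standard deviation, requiring z > 1.64. The time-of-day comparison should use amplitudes, since one pass and one miss needn't differ reliably.
5. I'll repeat any failure at the same hour. If it persists, I'll try each eye, the nose and the mouth, twice apiece, before describing discrimination as weak.

If the team needs small faces, we must first pilot 8–10 people, with four one-minute trials at 3° interleaved with four at 8.5°. Similar amplitudes and individual z-scores would let us keep them. Clearly lower values would mean enlarging, or recording longer if four trials recover what two miss.

Nothing in this question requires small faces, so I'll approve the design at 8.5°.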